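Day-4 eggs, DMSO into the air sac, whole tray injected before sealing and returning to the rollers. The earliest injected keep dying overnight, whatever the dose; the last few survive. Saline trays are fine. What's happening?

My best bet is that DMSO is pooling over the embryo while the eggs wait. With the blunt end up, a day-4 embryo floats just beneath the air cell, so the first eggs get the longest concentrated exposure before being laid down moves the embryo away. That fits deaths following injection order regardless of dose, and saline being harmless.

Work one egg at a time: inject, seal and lay it on its side within seconds, before touching the next. Even a few minutes upright may kill embryos, so have your sealant and a horizontal rack ready, and keep the eggs on their sides back to the rollers. Keep DMSO to the smallest volume you can deliver accurately, ideally 1 µL per gram of egg or less, and the same at every dose.

There are two other possibilities:

- Cooling and drying through the open hole may add to the DMSO stress. They are unlikely to be the whole cause if the saline trays wait just as long. Immediate sealing fixes this too, with only four to six eggs out of the incubator at once.
- The first injections may differ from the last. DMSO heats up when mixed with water, and a syringe can carry residual disinfectant. Let fresh dilutions reach room temperature, mix well and discard the first syringe fill.

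Pooling is likely but unproven. To separate these causes, inject vehicle alone into three groups of about ten candled, live eggs, alternating between groups. In the first, seal each egg, lay it down and return it immediately. Seal the second but hold it upright and still in the incubator for your usual tray time. Leave the third upright and unsealed on the bench for that time, then candle everything next morning.

Deaths in both held groups point to pooling, while deaths only on the bench point to cooling or drying on top of DMSO. If the earliest eggs die in every group, check the solution and syringe.

Should prompt handling not rescue them, check that the needle is not piercing the inner membrane. Then halve the DMSO volume, dilute it in saline if solubility allows, or try corn oil for a lipophilic compound. In the real experiment, interleave doses so injection order cannot mimic toxicity.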